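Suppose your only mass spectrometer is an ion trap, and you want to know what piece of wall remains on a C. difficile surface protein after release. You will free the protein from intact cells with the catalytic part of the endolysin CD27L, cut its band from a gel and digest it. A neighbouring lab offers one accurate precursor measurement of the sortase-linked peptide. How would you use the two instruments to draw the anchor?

A wall chemist would notice the pairing of that enzyme with intact cells. CD27L is presumed to be an amidase, so you would expect L-Ala at the start of each stem. Yet the stems released this way begin at D-Glu, making your predictions 71.037 Da too heavy per stem. Perhaps the enzyme cuts there, or perhaps the cells' hydrolases trim afterwards. Nobody knows, and fragments won't tell you. The finding rests on one overexpressed, tagged protein in one strain, so you will check yours.

Now, why not settle it next door? Take the first alanine off a tetrapeptide and you have precisely the formula of an untrimmed tripeptide. Your neighbours could give you a perfect match to the wrong drawing. Use their measurement for composition and your trap for order.

Start by listing stems, dimers too, with and without L-Ala. Add each to the peptide ending at the sorting-motif threonine. Expect the main form at plus 372.164 Da. Look for minor coeluting forms at plus 301.127 for no alanine, 358.149 for a glycine ending and 673.292 for a dimer with one alanine.

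Next, fragment the main ion and ask what can leave. If Glu departs, a loss of 129.043, while Ala stays on y ions carrying an extra 243.122, Glu must be first. A loss of 89.05 supports alanine at the C terminus. In an untrimmed tripeptide, Glu is internal, so we predict loss of Ala, 71.037, or of both together, 200.080. Trust only ions that agree and that the protein's own residues cannot explain.

Then confirm the attachment site. Fragment the alanine-free form and seek threonine-containing y ions bearing only meso-diaminopimelate, plus 172.085. The main form may not show them. Your D and L labels come from known wall chemistry.

Finally, decide. Glu loss with Ala retained, plus the 89.05 loss, means you draw Glu first. Draw L-Ala first only for the untrimmed pattern instead. If the ions conflict, report composition and leave the order open.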